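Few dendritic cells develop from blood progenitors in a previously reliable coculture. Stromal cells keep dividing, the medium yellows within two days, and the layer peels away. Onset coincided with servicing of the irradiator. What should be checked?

Check the dose the irradiator actually delivers. The feeders are almost certainly escaping arrest, exhausting the medium and overgrowing until they peel.

Ask the facility for post-service dosimetry, and compare the programme, exposure time, shelf height, filter and turntable operation with your earlier records. A reset default or changed sample position could explain it.

To confirm, plate untreated, irradiated and mitomycin C-treated stroma without progenitors, and count at days 1, 4 and 7. Growth after irradiation but not mitomycin implicates the dose. If neither treatment arrests them, thaw an earlier passage.

Meanwhile, use another irradiator or mitomycin C at 10 µg/mL for two to three hours, washing thoroughly because carryover harms progenitors. Discard feeders irradiated since the service, and strain any valuable cultures onto properly arrested stroma.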